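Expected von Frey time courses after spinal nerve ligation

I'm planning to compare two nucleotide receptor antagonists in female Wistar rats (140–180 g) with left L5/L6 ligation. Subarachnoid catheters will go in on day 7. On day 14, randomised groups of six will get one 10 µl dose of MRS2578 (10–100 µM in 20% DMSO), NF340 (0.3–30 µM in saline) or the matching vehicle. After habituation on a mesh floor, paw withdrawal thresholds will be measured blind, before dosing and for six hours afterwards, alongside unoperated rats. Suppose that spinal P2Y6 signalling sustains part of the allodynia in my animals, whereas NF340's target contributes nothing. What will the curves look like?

The 20% DMSO stands out, since intrathecal solvent could itself dull withdrawal. However, this is only 2 µl of DMSO, quickly diluted in cerebrospinal fluid, and the matching vehicle group receives the same solvent, volume and catheter. Any effect should be small, brief and shared, so it cannot explain a separation between MRS2578 and its vehicle.

Ligated rats should start at roughly 2–4 g, while unoperated rats stay near 12–15 g throughout. MRS2578 should raise thresholds in a dose-dependent way, with the lowest dose perhaps barely distinguishable from vehicle. As a rough estimate, the rise will begin within 30–60 minutes, peak at one to two hours and fade towards baseline by four to six hours as the drug clears. Because P2Y6 sustains only part of the allodynia, even the highest curve should remain below the unoperated level.

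NF340 curves should stay low and essentially flat at every dose, overlapping the saline curve, with the DMSO vehicle curve close beside them.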